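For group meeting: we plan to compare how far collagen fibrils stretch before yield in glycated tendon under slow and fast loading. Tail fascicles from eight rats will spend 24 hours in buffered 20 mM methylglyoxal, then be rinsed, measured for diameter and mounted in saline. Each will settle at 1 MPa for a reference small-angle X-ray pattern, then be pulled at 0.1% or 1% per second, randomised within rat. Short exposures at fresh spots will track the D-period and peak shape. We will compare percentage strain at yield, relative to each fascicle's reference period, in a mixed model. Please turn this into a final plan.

Methylglyoxal entering a fascicle can end up as crosslinks, as simple adducts, or as loosely bound reagent that leaves in the rinse. Some intermediates may keep reacting while samples wait. That would matter if we were attributing an effect to a particular crosslink, but we are comparing two speeds in identically treated tissue, and randomising within rat spreads the variation across both. For the same reason, we don't need an untreated group.

The fascicles may also take up water during the soak, changing their diameter and collagen packing. We measure diameter afterwards and keep them in saline, so the stress refers to the tissue we actually pull. Settling at 1 MPa removes crimp and probably uses up a little fibril strain, but it happens before the speeds diverge, and each fascicle supplies its own reference period.

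Once we pull, the extension can go into fibril stretch, sliding between fibrils or slip at the grips. Modest grip slip would distort crosshead strain, whereas the D-period reads the fibrils directly, and sliding is part of the rate dependence we want to see. Near yield, some fibrils may recoil while others stay loaded, making the mean period misleading, but that should appear as broadening or splitting in the peak shape we already track. Beam damage is unlikely to accumulate with fresh spots. Even the fast pull should take several seconds to yield, so we are reasonably sure that short exposures will resolve it.

We will go ahead as proposed. Fascicles from eight rats get 24 hours in buffered 20 mM methylglyoxal, then are rinsed, measured, mounted in saline and referenced at 1 MPa. Each is pulled at its randomly assigned 0.1% or 1% per second while we record period and peak shape. We compare percentage fibril strain at yield, with rate as a fixed effect and rat as a random effect.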